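Comparing fertile maize relatives is meant to reveal the mutation that restored their pollen. I would have demanded it in every plant, but I read that crosses also select fresh restoring mutations in other genes. One such plant can disqualify the right candidate.

Prion blots have a related weakness. Resistant protein normally gets smaller on digestion, but on steel it can persist at its original size, possibly because its cleavage sites are covered. Requiring smaller bands misses it. Each time, a description of the ideal positive has become an entrance requirement.

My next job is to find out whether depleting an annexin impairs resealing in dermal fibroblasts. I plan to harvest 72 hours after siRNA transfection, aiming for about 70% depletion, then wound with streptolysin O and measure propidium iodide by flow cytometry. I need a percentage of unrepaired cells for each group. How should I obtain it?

I too must define a positive, and my ideal would be a brilliantly stained cell. Gating between the peaks would make that compulsory, like perfect inheritance or the smaller band. Depleted cells that almost close could stay dim, and I'd wrongly call the annexin dispensable. Other labs' findings are inconsistent, so I'll check my own histograms for a shifted dim peak or an intermediate population.

I'll fix the gate at the 99th percentile of the live no-toxin peak, checking both groups. Unlike a genotype, my signal may vanish with waiting, so I'll allow only one to two minutes of repair across 50–300 ng/ml, plus a five-minute comparison. Dye goes in after chilling. Provided that calcium-free tubes show similar wounding, I'll compare background-corrected percentages above that gate at every dose.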